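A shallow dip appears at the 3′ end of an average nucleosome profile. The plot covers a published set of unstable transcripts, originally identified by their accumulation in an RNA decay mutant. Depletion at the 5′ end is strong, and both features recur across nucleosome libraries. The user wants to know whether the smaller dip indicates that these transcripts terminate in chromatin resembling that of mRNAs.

Possible cause: The set may include stable transcripts, whose deep 3′ troughs become a shallow one when diluted in the average. Extra nucleosome replicates cannot expose this, because they all use the same annotation.

Test: Recheck every entry against replicated, strand-specific RNA-seq of mutant and wild type in your background and conditions. Normalise to ten million mapped reads, average replicates, and form (mutant + 1)/(wild type + 1) base by base. Mark entries as confirmed when the ratio holds near twofold or higher. Replot confirmed, unconfirmed and combined entries in unscaled 500 bp windows around each end, with coding and stable noncoding references. Try neighbouring thresholds too.

Action: If the dip follows the unconfirmed entries, do not report it as a class property. If it stays with the confirmed ones, investigate nearby genes and nuclease preference. Report a flat confirmed profile as lacking well-defined 3′ depletion, because uncertain ends can conceal a trough.

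Limits: Poorly covered entries remain undecided, and failure does not prove stability. Skip this test if the set already derives from sensitive, comparable data.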